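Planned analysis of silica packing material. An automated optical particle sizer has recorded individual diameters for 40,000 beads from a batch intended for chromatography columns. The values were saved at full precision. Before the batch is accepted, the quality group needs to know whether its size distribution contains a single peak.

Acceptance will rest on `diptest::dip.test(diameter)`, read alongside `DataVisualizations::MDplot` and a histogram with narrow bins. A small p-value will flag the batch for review. A single-bellied default `vioplot` is insufficient for release, since two equal bead fractions roughly 2.5 within-fraction standard deviations apart can look like one despite very high counts. We will also apply our checks to simulated batches of 40,000, both unblended and with gaps of 2 to 3 standard deviations. A passing certificate will state "no evidence of multimodality" and the smallest gap reliably detected.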